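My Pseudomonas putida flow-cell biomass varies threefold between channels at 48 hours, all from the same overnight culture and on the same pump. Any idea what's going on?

My best bet is bubbles. One passing through a channel can strip young biofilm and leave no obvious sign by 48 hours except lower biomass. Sharing a pump also doesn't guarantee equal flow, so I'd consider these causes, in order:

- Bubbles leave bare streaks or patches, in different channels each run. Fit a trap upstream of each channel and let the medium reach running temperature beforehand, since cold medium releases gas as it warms.
- Unequal flow usually affects the same lines each time. Weigh an hour's effluent from each, and reseat the cassettes or replace the tubing on any that differ by more than about 10%.
- Uneven seeding shows up straight after attachment. Vortex the culture, dilute it to an OD600 of about 0.05, and inject equal volumes. Give every channel one hour without flow, coverslip down.
- Dispersal may have started in some channels. P. putida detaches readily when carbon runs short, and even a brief flow stoppage can trigger it. Keep the medium running during imaging, or compare channels at 24 hours.
- Sampling can exaggerate differences because growth is often heavier near the inlet. Take six to eight stacks per channel at fixed positions, away from the walls, with identical settings and thresholds.

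The quickest way to separate these is to check the flow rates now, then image the same positions after attachment and at 24 and 48 hours in your next run. Differences from the start point to seeding, steadily slower growth points to medium supply, and a sudden loss points to bubbles or dispersal. Look at the inlet tubing too, because growth there consumes carbon before it reaches the channel. Replace any that looks cloudy inside.

If the spread persists, use three channels per condition in each of three independent runs, randomise their positions, and treat the run as your replicate. Some variation is normal even in a well-behaved system.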